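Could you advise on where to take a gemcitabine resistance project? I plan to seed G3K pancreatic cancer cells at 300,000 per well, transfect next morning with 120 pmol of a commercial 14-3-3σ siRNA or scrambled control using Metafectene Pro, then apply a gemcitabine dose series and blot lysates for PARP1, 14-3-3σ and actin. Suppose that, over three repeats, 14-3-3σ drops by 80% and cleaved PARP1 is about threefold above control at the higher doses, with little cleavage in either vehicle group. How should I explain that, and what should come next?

I'll begin with the pattern: little cleavage with knockdown alone, but more with knockdown plus gemcitabine. That argues against the transfection simply killing cells, especially as the scrambled group receives the same lipid and RNA load. It also fits the biology, since 14-3-3σ helps sustain checkpoint arrest after DNA damage and restrains pro-apoptotic proteins.

I do wonder whether the siRNA is silencing something else through a partial sequence match. Assuming about 2 ml per well, 120 pmol is roughly 60 nM, enough for some seed-mediated repression, which a scrambled sequence would not reproduce. To overturn the interpretation, though, those usually modest changes would have to produce most of a threefold, drug-dependent effect, leave untreated cells largely unharmed, and coincide with an 80% loss of a known survival protein that itself did little. That is possible, but I think it considerably less likely than the direct explanation, and the natural next experiment will test it.

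I would therefore explain the result as 14-3-3σ helping protect G3K cells from gemcitabine-induced apoptosis, so that depleting it sensitises them. Next, I would confirm specificity with an independent siRNA and rescue with an siRNA-resistant construct. I would then use viability curves and colony formation to see whether the extra PARP1 cleavage translates into a lower IC50 and lasting loss of survival, and ask whether overexpression protects the parental line. If those agree, I would move to mechanism, starting with cell-cycle profiles, Chk1 phosphorylation and γH2AX after gemcitabine.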